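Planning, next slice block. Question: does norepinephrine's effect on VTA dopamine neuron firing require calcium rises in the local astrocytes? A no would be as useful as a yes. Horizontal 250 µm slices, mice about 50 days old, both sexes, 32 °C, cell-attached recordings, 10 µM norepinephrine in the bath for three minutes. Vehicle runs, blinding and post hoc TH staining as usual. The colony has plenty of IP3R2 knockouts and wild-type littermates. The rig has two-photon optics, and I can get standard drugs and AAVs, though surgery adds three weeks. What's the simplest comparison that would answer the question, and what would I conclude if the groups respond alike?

Knockouts against littermates is the tempting comparison, since the mice are here. If the norepinephrine response vanished, I'd have decent evidence for IP3R2 involvement, allowing for a deletion that is global and lifelong. But I want a usable no, and matching responses only give me that if the astrocyte calcium rises are really gone.

I can't assume they are. Losing IP3R2 removes most large somatic signals, but fine processes can retain calcium events through other IP3 receptors, membrane entry and mitochondria. Three minutes of 10 µM norepinephrine is a strong stimulus that could recruit those routes. Similar firing changes would then mean only that IP3R2 is unnecessary. Imaging the knockouts might expose the gap without closing it, and bulk-loaded dye would mostly show me somata.

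Could a drug do better? Thapsigargin or bath-applied BAPTA-AM would also reach the dopamine neurons, whose pacemaking and adrenergic responses involve calcium. A virally expressed calcium pump would be selective, but it tends to reduce signals without abolishing them. BAPTA dialysed through a patched astrocyte buffers calcium whatever its source and spreads through gap junctions, which suits a question about local cells. My cell-attached recording leaves the neuron's own buffering intact.

Incomplete spread is the worry I can't dismiss. A tracer shows which cells are coupled, but not whether processes beside my neuron are silenced. That needs a membrane-targeted astrocytic GCaMP under the two-photon, which makes the three weeks for surgery worth spending.

So I'll inject wild types with that sensor and compare norepinephrine responses after filling neighbouring astrocytes with BAPTA or control internal solution for the same time. My one safeguard is imaging the surrounding processes during each application. If their rises are abolished and the firing responses match within a narrow interval, I'll conclude with reasonable confidence that local astrocyte calcium rises aren't required. If rises persist, that recording can't count toward a no, however closely its firing response resembles the controls.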